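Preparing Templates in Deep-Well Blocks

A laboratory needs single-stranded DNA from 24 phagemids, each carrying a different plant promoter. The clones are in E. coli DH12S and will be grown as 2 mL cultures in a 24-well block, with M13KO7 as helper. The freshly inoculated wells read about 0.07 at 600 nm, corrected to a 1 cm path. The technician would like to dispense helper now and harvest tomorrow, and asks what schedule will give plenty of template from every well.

A block infected now would probably give several-fold less DNA than it could, making sound clones look like poor producers. With DH12S and M13KO7, yield follows the number of cells present and infected when helper goes in. The wells will be turbid by morning, but that later growth does not repay the shortfall. Extra helper cannot repay it either, and subculturing infected wells into fresh medium can eliminate the product.

1. Grow each clone in its full 2 mL of selective 2xYT at 37 °C, shaking well under a breathable seal.
2. Wait for a path-corrected OD600 near 0.6. This step matters most.
3. Add 3–5 plaque-forming units (pfu) per cell. The dose is that ratio × OD600 × 8 × 10⁸ × volume in mL, or about 3 × 10⁹ pfu per well at a ratio of 3.
4. Incubate for 30 minutes at rest and 90 minutes with shaking. Bring kanamycin to 75 µg/mL and shake overnight in the same wells.
5. Clear and filter the supernatants. Add 0.2 volumes of 30% PEG-8000 in 3 M NaCl, hold at 4 °C for at least an hour, and spin.
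6. Heat the pellets in 2% SDS at 70 °C for 20 minutes, add plasmid-kit neutralization buffer, clarify, and purify by anion exchange.

The supporting evidence covers one backbone, and laboratories differ in their experience, so try spare wells first. Compare early with late infection at the same helper-to-cell ratio, and diluted with undiluted cultures. Digest the particles from 1 mL of each for an hour at 42 °C in 50 µL of TE with 0.1% SDS and 100 µg of proteinase K, then compare phagemid bands on 0.7% agarose.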